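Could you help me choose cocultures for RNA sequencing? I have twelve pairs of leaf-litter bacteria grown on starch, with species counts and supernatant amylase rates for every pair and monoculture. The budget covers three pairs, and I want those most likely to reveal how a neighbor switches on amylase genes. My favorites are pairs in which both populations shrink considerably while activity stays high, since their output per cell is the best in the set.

Recalculate your ranking before sequencing. Enzyme activity can level off as populations grow, so your shrunken populations may still reach their usual ceilings without any neighbor's signal.

Culture each strain separately, varying final density across its solo and paired counts while keeping starch and incubation time constant. Fit activity against density, read each curve at the paired count, and add the two values. Sequence the pairs that exceed this total most convincingly, allowing for counting and fitting errors. Also list the summed monoculture rates, which suffice whenever both strains remain at their ceilings.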